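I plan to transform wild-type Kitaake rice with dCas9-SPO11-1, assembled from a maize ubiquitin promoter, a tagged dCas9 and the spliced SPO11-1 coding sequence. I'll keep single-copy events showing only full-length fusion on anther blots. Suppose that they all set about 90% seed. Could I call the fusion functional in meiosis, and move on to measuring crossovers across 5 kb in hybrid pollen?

Cleavage of the fusion is the usual concern, and your blots will screen for that.

What remains is that you'd be judging a reduced copy of a gene while the complete original is still at work. Removing introns can cost a gene its activity, and the resident copy will cover for it.

Kitaake sets seed with its own SPO11-1, so 90% would show only that your transgene does little harm. A cDNA fusion under this promoter can be no better than dCas9 alone at rescuing a null. Missing splice variants or a dependence of expression on introns might explain this, and not every lab sees the same thing. You could nevertheless certify a construct that is unlikely to stimulate anything.

Switch to the intron-containing genomic sequence and test it where fertility depends on it. Transform callus from the seeds of a spo11-1 heterozygote, genotype the regenerants, and score the homozygous mutants. High seed set there, with sterile dCas9-only controls, would justify your claim. When you reach the 5 kb assay, include pooled pollen from both parents and subtract its recombinant rate from test and control, because false calls can be as numerous as genuine ones.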